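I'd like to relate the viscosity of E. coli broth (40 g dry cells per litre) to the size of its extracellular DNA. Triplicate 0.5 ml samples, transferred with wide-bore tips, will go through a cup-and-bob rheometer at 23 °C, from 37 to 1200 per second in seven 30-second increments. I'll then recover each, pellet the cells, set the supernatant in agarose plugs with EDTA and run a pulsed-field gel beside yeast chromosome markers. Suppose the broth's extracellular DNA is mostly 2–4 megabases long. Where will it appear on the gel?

The gel will show the DNA as it is after the rheometer run, so what matters is whether it survives that. A 2–4 megabase molecule is roughly a millimetre long when extended, and is fragile enough to break during ordinary pipetting. Your sweep lasts three and a half minutes and reaches 1200 per second, which gives stresses of roughly a pascal or more. That is ample to stretch and break free DNA of this length, and wide-bore tips and agarose plugs only protect it before and afterwards.

Breakage will also tend to lower the viscosity during the sweep, so repeat a low-shear reading at the end to check for irreversible loss. For sizing, make plugs from a parallel aliquot that never enters the rheometer, and run the recovered sample beside it.

With your present order of steps, expect a smear well below the original 2–4 megabases, probably in the hundreds of kilobases or less, alongside or below the smaller yeast chromosomes.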